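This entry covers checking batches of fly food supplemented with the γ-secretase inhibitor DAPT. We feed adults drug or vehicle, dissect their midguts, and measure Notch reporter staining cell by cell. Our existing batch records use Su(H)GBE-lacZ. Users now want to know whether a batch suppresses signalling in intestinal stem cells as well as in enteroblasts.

1. Feed E(spl)mβ-lacZ flies, because they report weak stem cell activity alongside strong enteroblast activity. Su(H)GBE-lacZ leaves even untreated stem cells at background, concealing any suppression.
2. Distinguish the progenitors by Delta, since both express mβ.
3. Subtract the matching reporter-free median from each cell's mean to remove staining background.
4. Confirm that adult-restricted Notch RNAi abolishes the stem cell signal, at matched temperature and reporter dosage, to establish Notch dependence.
5. Compare drug with vehicle at several times, because β-galactosidase lingers after transcription stops.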